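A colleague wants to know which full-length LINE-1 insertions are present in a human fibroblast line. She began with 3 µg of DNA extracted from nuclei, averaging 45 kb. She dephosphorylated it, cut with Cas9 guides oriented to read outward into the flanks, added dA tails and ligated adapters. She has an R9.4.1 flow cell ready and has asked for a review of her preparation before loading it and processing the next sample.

The input is genomic DNA averaging 45 kb, so it has very few ends for its mass. Using picomoles of ends ≈ 3 × micrograms ÷ mean kilobases, she has about 0.2 pmol. The same mass of 1.5 kb amplified cDNA would have 6 pmol, or thirty times more.

It is in such end-rich libraries that phosphatase falls short. Their many surviving 3′ hydroxyls apparently take up adapters that crowd the pores, and they need blocking with terminal transferase and ddGTP before cutting. Her sample lacks that burden. Blocking would cost over two hours and add a purification that could shear or lose long molecules. Her standard preparation is appropriate, and she can use it again:

1. Confirm the next sample's length, and handle it with wide-bore tips, since each break creates background ends.
2. Incubate with heat-labile phosphatase at 37 °C for 30 minutes to suppress reads from existing ends. Destroy the enzyme with five minutes at 80 °C.
3. Introduce the Cas9-guide complexes and allow 15 minutes at 37 °C for cleavage, which exposes phosphorylated ends within the repeats.
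4. Tail the DNA with dA and ligate the sequencing adapters.
5. Recover the library on beads, wash with the kit's buffer for long fragments, and elute gently before loading.
6. Look at pore activity early in the run, as for any library. Many pores may be empty, which is common when only a small part of a genome receives adapters.
7. Align the reads, confirm that they begin at the expected cuts, and use the unique flanking sequence to place each insertion.

She should expect most reads to come from the PAM side, because Cas9 remains on the other end. Her guide orientation already uses that preference to reach the flanks, so she has no need for a protease step to balance directions. She should load the library as prepared.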